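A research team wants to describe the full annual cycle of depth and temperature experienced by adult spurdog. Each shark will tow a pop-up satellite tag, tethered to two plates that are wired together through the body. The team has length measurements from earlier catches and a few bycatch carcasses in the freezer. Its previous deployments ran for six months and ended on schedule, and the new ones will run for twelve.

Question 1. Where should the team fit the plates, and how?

Fit them far enough forward that the front wire crosses the cartilage at the base of the first dorsal spine. Locate this cartilage in a similarly sized carcass beforehand, since no standard depth exists. On the live shark, push a hollow needle through it from side to side, expecting firm resistance and avoiding the hard spine and the backbone. Pass a second needle parallel through the muscle at the rear holes, thread both wires and fasten the plates over silicone pads.

Question 2. Why not use muscle farther back, if that can hold for six months?

Wires slowly migrate through this thin tissue, probably because of drag, and tend to come out after roughly six to seven months. A half-year deployment can therefore finish just before the attachment would have failed. Cartilage gives a firmer anchor that can last the year.

Question 3. How can the team tell whether it worked?

Support is thin and confined to pregnant females, so the team should assign a cause to every early ending and inspect recaptures for shifted wires. Tags that surface early with harness and plates attached indicate pull-through.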